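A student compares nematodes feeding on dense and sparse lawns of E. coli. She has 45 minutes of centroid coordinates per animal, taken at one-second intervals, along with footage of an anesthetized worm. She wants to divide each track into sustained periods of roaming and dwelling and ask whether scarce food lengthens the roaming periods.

**1. Which step matters most?**

Give the hidden Markov model Student's t emissions. With two features and five degrees of freedom, the density is proportional to |S|^(−1/2)(1+q/5)^(−3.5), where S is 0.6 times the covariance and q is the squared Mahalanobis distance under S. A Gaussian treats a frame far from both states as decisive, fragmenting bouts even on a logarithmic scale. The t discounts it.

**2. What should she calculate from the coordinates?**

She needs speed and acceleration, whose correlation marks dwelling, each transformed as asinh(value/noise) using the anesthetized worm's jitter. Turning angle mostly captures reversals and noise, so she flags v₁·v₂ < 0 instead and gives each state a reversal probability. Acceleration is |v₂+v₁|/Δt on flagged frames and |v₂−v₁|/Δt elsewhere.

**3. How should she fit and check the model?**

She iterates forward-backward and weighted moment updates with a common covariance and switching fixed at Δt/86,400 s, so one frame cannot flip the state. One unconstrained pass follows convergence. Refitting shuffled frames should leave one state dominant. She should also vary the penalty, which affects durations, and fit animals separately, because food alters roaming speed.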